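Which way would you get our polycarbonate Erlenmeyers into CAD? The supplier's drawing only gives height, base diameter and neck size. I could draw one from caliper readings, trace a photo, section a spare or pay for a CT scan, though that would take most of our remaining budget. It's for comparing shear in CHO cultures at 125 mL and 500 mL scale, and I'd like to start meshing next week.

I'd section a spare of each size and skip the CT. That takes about a day and gives you the inner surface, including the corner radius and any base dome, which calipers miss. Do both, because the sizes are rarely scaled copies.

1. Measure the intact flasks, then add weighed water in five or six steps through your working range, recording the levels.
2. Cut slowly with a fine saw just beside the centreline and wet sand back to it. Casting the flask in plaster first limits springing.
3. Scan the cut face at 600 dpi beside a ruler, checking its width against the intact measurement.
4. Trace the inner wall with tangent lines and arcs, then revolve it. Keep the corner smooth by continuing its arc past the widest point until it is tangent to the cone. Stopping at a quarter circle leaves a kink, which can create false shear peaks and lower the simulated liquid line.
5. Compare CAD volumes with your water measurements, aiming for 2 to 3%, and export STEP or a fine STL. A kink barely changes the volume, so check tangency separately.

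If you can't spare both sizes, trace a backlit photo taken from a couple of metres with zoom, subtract the wall thickness and run the same volume check. If the flasks are baffled, take a silicone cast of the inside to measure the baffles. CT is only worth considering if that fails.

Ask the supplier for a STEP file today too, as they sometimes share one.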